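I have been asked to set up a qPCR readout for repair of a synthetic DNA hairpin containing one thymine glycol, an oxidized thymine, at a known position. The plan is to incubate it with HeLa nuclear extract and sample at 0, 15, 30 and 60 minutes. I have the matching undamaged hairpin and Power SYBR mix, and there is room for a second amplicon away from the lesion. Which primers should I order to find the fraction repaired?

My instinct is to flank the lesion and let it stall Taq. But Taq copies through often enough that unrepaired molecules would inflate my repair figure.

Placement is therefore my main decision. On a synthetic hairpin, a primer that covers thymine glycol and ends one nucleotide beyond it cuts amplification up to about 50-fold, more than one ending before or opposite it. I want that design, with A facing the lesion.

Power SYBR suits me because it doesn't proofread. Proofreading shrinks a gap of nearly six cycles to about one. I'll use 200 nM of each primer and 1 attomole to 1 femtomole of template. Touchdown cycling brings background to roughly 1%, so I'll run 10 cycles from 64 °C, dropping 0.4 °C each, then 30 at 60 °C.

For each sample, I'll subtract the lesion-free amplicon's threshold cycle from the test amplicon's, then subtract the undamaged hairpin's corresponding difference. That gives ΔΔCt, and f = 2^(−ΔΔCt). Repair is (f − b)/(1 − b), where b is f for untreated damaged hairpin.

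I'll order the overlapping primer today.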